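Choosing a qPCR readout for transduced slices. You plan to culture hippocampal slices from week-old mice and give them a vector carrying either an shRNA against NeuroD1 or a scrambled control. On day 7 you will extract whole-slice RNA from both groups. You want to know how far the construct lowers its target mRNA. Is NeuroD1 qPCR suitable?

Yes. Trouble arises when bulk NeuroD1 stands in for neurogenesis, because in untreated slices of this age it remains steady while most granule cell production disappears. Your question concerns the transcript itself, which qPCR measures directly.

Harvest replicate pools from both groups on the same day, and normalize NeuroD1 to a reference gene that is stable between them. With primer efficiencies near 100%, calculate the remaining fraction as 2^(−ΔΔCt), using the scrambled group as calibrator. Subtract that fraction from one and report the result as whole-slice knockdown.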